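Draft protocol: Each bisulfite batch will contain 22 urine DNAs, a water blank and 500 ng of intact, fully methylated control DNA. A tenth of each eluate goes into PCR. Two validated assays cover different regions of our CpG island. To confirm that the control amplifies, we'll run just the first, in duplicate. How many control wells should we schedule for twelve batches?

Comments: Letting one assay speak for an island can mislead. With scanty urine DNA, different regions often detect different patients, probably because each samples its own few tumor fragments. Combined positives, true and false, then come fairly close to the independence prediction.

Such dropout requires rare templates. Your control supplies about 15,000 copies per well before losses, all methylated, so either region will be amply represented. One assay answers this question.

1. Convert one control with each batch.
2. Run the first assay on it in duplicate, beside the blank.
3. Schedule 24 control wells, plus blanks.
4. Investigate any batch whose control fails to amplify.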